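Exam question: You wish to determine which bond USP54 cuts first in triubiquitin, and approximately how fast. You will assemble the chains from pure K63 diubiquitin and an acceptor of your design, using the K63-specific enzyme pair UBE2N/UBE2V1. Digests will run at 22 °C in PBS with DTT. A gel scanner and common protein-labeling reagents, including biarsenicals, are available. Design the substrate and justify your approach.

Model answer: Mixed linkages would ordinarily be the first concern, but the pure starting material and specific assembly enzymes exclude them.

Cutting either bond gives a monomer and a dimer, so one end must be marked. The experiment therefore measures a modified reaction in order to learn about an unmodified one. That inference fails whenever the modification affects the catalyst, and clean bands give no warning, since a slowed reaction can yield the same products.

Here the tempting modification is a tetracysteine tag bound to the biarsenical FlAsH. It is an empirical fact that FlAsH impairs USP54. Interference with the catalytic cysteine or zinc sites is a possible reason. The fitted rate would be too low, and the enzyme would be judged a poorer catalyst than it is.

The acceptor should instead have its final glycine replaced by a tail with just one cysteine, for labeling with TAMRA–maleimide. Treat the purified trimer with 1.1 equivalents for one hour in PBS with 1 mM TCEP, quench with 5 mM DTT, and purify away the dye. Starting at 3 µM substrate and 300 nM USP54, compare it with unlabeled trimer by Coomassie before optimizing enzyme concentration. If they agree, sample from 1 to 60 minutes and fit trimer loss to an exponential. Early TAMRA-labeled monomer identifies cleavage beside the proximal ubiquitin.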